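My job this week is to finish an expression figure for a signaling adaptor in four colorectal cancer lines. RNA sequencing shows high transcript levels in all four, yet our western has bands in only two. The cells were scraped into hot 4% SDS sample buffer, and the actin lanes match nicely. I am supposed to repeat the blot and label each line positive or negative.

An exact repeat would reproduce any extraction loss along with the result. It is tempting to treat hot SDS as recovering everything, but it can miss enough of a target to turn a faint band into a blank while actin looks perfect.

I will therefore build a salt comparison into the repeat. Each culture will supply two equal pellets, one for the existing recipe and one for the same recipe with 300 mM NaCl. That requires 60 µL of 5 M stock per milliliter, in place of water. I will sonicate and heat the pairs identically, run equal cell equivalents side by side, and normalize each whole, unsaturated band to actin.

The precedent is just one protein, RGC-32, and is qualitative, so our adaptor may not respond. If it does so reproducibly, the final figure will use salt in every lane. Any newly visible band that passes a knockdown check earns the label "low." Lanes that remain empty will be labeled "not detected," with the extraction conditions stated in the legend.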